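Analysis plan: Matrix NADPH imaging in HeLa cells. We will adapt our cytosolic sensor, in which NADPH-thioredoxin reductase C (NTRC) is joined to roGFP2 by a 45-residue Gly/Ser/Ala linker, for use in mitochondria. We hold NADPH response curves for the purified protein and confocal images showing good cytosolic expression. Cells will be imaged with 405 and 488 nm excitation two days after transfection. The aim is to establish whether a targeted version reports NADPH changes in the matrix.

A hasty result would label cytosolic fluorescence as a matrix signal, or blame poor targeting on a weak presequence. The 45-residue linker can itself prevent mitochondrial accumulation, and our existing validation cannot reveal that. Linker length will therefore be our first design variable.

1. The main construct will comprise the human cytochrome c oxidase subunit 8 presequence, NTRC with both catalytic domains, a 30-residue Gly/Ser/Ala linker and roGFP2, in that order. We expect this length to permit targeting with essentially no loss of NADPH response.

2. We will order the 45-residue version with the same presequence for comparison. Stronger presequences and new linker compositions will remain untested extras.

3. Both variants will be imaged against a mitochondrial marker before any ratios are interpreted. Diffuse cytosolic fluorescence will count as a targeting problem. Absent fluorescence will count as unresolved, since poor expression or degradation could explain it. Protease protection will be used if proof of matrix localization is needed.

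4. We will advance a variant only if it both localizes and senses. We will test the purified dimer with NADPH, because the monomer is unresponsive, and perturb NADPH supply in cells. The inactive control will have the same linker and all four NTRC active-site cysteines changed to serines. Dithiothreitol and peroxide responses will not count as sensing, since roGFP2 gives them even in that mutant.

5. We will calibrate the 405/488 nm ratio by full reduction and oxidation within mitochondria. Treated cells will be compared with time-matched untreated cells, because the signal can drift toward oxidation in nutrient-poor imaging buffer.

Support for 30 residues is qualitative, the mechanism is unknown, and length has not been separated from exact sequence. Our paired images will check the choice in these cells, and we will claim no universal length limit. The cytosolic sensor will stay unchanged.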